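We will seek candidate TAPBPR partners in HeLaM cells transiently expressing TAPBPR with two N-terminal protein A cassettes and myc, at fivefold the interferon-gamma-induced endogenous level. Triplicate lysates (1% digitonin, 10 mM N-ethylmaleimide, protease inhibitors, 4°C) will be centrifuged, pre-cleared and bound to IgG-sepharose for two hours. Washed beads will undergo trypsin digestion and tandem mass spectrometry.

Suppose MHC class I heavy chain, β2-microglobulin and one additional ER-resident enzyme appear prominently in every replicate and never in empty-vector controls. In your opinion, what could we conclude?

You could conclude that the enzyme reproducibly co-purifies with tagged TAPBPR and is a good candidate partner, which is what this screen set out to find.

Recovery of MHC class I heavy chain and β2-microglobulin, TAPBPR's established partners, indicates that at least a useful fraction of the bait is folded and that its complexes survive extraction. The enzyme's prominence in all three replicates, together with its absence from empty-vector samples, argues strongly against sporadic contamination or binding to IgG-sepharose. Its residence in the ER puts it where it could meet TAPBPR, and N-ethylmaleimide limits the formation of artificial disulfides after lysis.

Could the tags or fivefold overexpression have produced the association? Extra bait can favour weak interactions or attract folding machinery, and an empty vector does not control for the tag itself. However, fivefold is a moderate excess, protein A domains are soluble and fold readily, and the bait still binds its natural partners. A substantially misfolded bait would be expected to bring down a collection of chaperones, such as BiP and calnexin, whereas you have one prominent additional protein. The remaining possibility would matter for a claim that the endogenous proteins form a functional complex, but it is not enough to displace the enzyme as a candidate or to warrant redesigning the screen.

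Co-purification leaves open whether the enzyme touches TAPBPR directly or is linked through MHC class I, and whether all of these proteins occupy a single complex. Those are questions for the next stage.

I would run the screen as designed and report the enzyme as a candidate TAPBPR-associated protein, giving its unique peptides, sequence coverage and abundance in each replicate. The natural follow-up is to immunoprecipitate endogenous TAPBPR from interferon-gamma-treated cells and blot for the enzyme.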